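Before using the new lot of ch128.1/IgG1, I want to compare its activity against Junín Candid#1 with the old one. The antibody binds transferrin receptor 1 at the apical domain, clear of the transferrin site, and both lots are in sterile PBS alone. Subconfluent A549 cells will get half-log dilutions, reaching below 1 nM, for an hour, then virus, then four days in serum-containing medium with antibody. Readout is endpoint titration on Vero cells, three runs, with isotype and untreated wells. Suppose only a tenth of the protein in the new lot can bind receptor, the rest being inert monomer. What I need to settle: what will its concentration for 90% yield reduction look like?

The first thing I would weigh is whether the cells use up the antibody. Roughly 100,000 cells carrying 100,000 to a million receptors each hold about 0.02 to 0.2 pmol of receptor, against 0.5 pmol of antibody in 0.5 mL at 1 nM. With growth and receptor turnover over four days, depletion could matter at the low end. However, it acts equally on both lots at equal active concentration: 10 nM of the new lot supplies the same binding molecules as 1 nM of the old, with the same binding rate and consumption. Inert monomer does not compete, and even 100 nM is only 15 µg/mL beside several mg/mL of serum protein.

I also considered whether targeting the iron-uptake receptor could lower yield by sickening the cells. To mimic a 90% reduction, it would have to remove most of their productive capacity. That is unlikely in A549 cells with an antibody that leaves transferrin binding free, and any such effect would also follow the active concentration. PBS alone brings no preservative to penalise the larger dose. A parallel viability well would confirm this cheaply.

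Expect the new lot's concentration for 90% yield reduction to be about ten times the old lot's in total protein, assuming the old lot is essentially fully active. That is two half-log steps, with a parallel curve and the same maximum inhibition. If the old lot needs 1 nM, the new will need about 10 nM, so extend its series at least tenfold higher and interpolate between doses.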